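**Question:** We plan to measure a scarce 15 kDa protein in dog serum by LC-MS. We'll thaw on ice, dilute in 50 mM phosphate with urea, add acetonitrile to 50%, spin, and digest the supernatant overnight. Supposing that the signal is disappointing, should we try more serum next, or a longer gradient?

**Best answer:** First consider the material you throw out. A step that removes background also removes any target that behaves like background. Geneticists meet this when they drop poorly read genome positions and lose real variation, because variable positions fail most often.

Your target may likewise be in the pellet, making it seem scarcer than it is. Added salt lowers the acetonitrile percentage at which small serum proteins precipitate. The reason is unknown, and your dog protein needs its own check.

Try 50 µL of serum, 50 µL of plain water and 150 µL of acetonitrile. That gives 60%, which should clear more albumin while sparing the target. Omit urea, which may keep albumin dissolved, since acetonitrile already partly denatures proteins. Then bracket 45–70%, immunoblotting pellet and supernatant for your protein.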